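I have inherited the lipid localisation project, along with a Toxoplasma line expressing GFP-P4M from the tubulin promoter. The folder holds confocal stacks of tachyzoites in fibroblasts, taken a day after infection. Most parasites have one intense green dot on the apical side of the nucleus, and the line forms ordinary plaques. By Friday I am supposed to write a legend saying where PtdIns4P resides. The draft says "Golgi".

I can't write that yet. P4M binds so tightly that, at this expression, it may have built the dot: a cluster of undersized vesicles holding dense granule cargo. Healthy plaques wouldn't reveal that. I need to stain the cargo protein GRA3 in this line and its probe-free parent, then score granules with the green channel hidden. If GRA3 is scattered in the parent but gathers at the dot in ours, I'll call the dot probe-induced. For the map, I'll use weaker-binding GOLPH3 or dim cells, keeping only brightness levels where granules resemble the parent's.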